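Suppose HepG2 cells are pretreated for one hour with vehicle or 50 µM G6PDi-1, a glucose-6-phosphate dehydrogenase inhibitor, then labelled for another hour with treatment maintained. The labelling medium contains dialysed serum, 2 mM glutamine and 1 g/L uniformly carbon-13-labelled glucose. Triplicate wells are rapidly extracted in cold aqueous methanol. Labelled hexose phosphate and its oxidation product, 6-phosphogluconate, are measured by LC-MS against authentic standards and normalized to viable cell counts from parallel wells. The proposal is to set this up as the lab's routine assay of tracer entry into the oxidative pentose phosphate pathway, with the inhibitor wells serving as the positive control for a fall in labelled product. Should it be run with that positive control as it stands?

My first question is whether the inhibitor acts close enough to the readout. G6PD makes the lactone that is hydrolysed to 6-phosphogluconate, so you are measuring almost its immediate product. Inhibition cuts supply while 6-phosphogluconate dehydrogenase keeps draining the pool, and a pool that small should adjust well within two hours.

Could the cells escape the block? G6PD has spare capacity, and rising NADP+ will push the remaining enzyme harder. But 50 µM is far above this compound's submicromolar potency against the enzyme, and you only need a clear fall. The inhibition is reversible, which would matter if you removed the drug for labelling, but you maintain it and then extract rapidly.

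Then there's the hour of labelling. Both arms could approach the same percentage enrichment despite different fluxes. However, you're measuring labelled product per viable cell, so a smaller pool still registers even when fully labelled. Could label get there another way? The non-oxidative branch readily labels pentose phosphates, but reaching 6-phosphogluconate from there requires reductive carboxylation, against the normal direction of flow. That might leave a residual signal, but it is a poor substitute for the forward supply.

What about a fall for the wrong reason? Reduced glucose uptake or phosphorylation should show in the labelled hexose phosphate, and cell loss is covered by the parallel counts. Dialysed serum avoids appreciable dilution with unlabelled glucose, and a monolayer won't exhaust 5.5 mM tracer in an hour. The hexose phosphate peak may include several isomers, but it only has to show that label reached the precursor pool, while the authentic standard identifies the product.

So I'd expect labelled 6-phosphogluconate to drop clearly, with precursor labelling largely preserved. Run the assay with that positive control as it stands.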